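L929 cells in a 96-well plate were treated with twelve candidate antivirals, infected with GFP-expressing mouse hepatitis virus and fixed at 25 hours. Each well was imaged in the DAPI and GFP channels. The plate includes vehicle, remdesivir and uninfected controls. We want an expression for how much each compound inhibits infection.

An infected cell turns green, fuses with its neighbours and dies, rapidly losing GFP. By about 24 hours, some syncytia are dark but still attached. A well's N nuclei therefore comprise G in green regions, D in dark syncytia and U in apparently uninfected cells.

The infected fraction is F = (G + D)/N. A GFP gate gives G/N, missing D/N. That shortfall is probably greatest in vehicle wells, where infection is furthest advanced, so compounds look weaker. Its size is not established, and you must measure D to learn it.

Because D has no GFP, find it from DAPI alone. Segment nuclei, retaining clumps, and merge close neighbours into clusters. Choose distance and size cutoffs that recover hand-marked syncytia but almost nothing in equally dense uninfected wells. Clustered nuclei outside the GFP mask make up D.

Scaling between same-plate control means gives:

Percent inhibition = 100 × (F_vehicle − F_treated)/(F_vehicle − F_uninfected).

Detached cells appear in none of these terms, so report cell number, GFP area and syncytia alongside F.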